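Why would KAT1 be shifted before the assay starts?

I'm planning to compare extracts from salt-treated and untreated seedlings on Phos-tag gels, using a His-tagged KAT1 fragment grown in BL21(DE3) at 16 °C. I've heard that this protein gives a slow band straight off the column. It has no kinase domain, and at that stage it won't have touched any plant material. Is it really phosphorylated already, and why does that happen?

Yes. It comes out of E. coli with a slow band, and existing phosphate accounts for at least part of that. Bacterial kinases might be responsible, though nonenzymatic attachment is also possible, and the tag is a candidate site along with the fragment.

Run your preparation with and without alkaline phosphatase. If the slow band gives way to the fast one, treat the batch and remove the enzyme. Plant extracts can still phosphorylate the treated protein. Traces of phosphate can linger, so stop one reaction at time zero and credit your seedlings only with the increase over it.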